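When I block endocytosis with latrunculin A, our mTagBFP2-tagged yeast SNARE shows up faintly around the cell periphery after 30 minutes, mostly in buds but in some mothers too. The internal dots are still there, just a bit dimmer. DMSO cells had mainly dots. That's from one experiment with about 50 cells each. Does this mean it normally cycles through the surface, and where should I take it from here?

Possibly, but check the tag first. Surface accumulation with dimmer dots fits a cycling SNARE, but mTagBFP2 fusions in yeast can show a false plasma membrane rim that comes and goes between experiments.

1. Swap to GFP, or mNeonGreen if signal is marginal, keeping promoter, linker, terminus and copy number unchanged.
2. Image both versions together, with and without drug, on three separate days. Include treated untagged cells, which exclude only autofluorescence. Score the fraction with rims and the rim-to-interior ratio blind at 0, 15, 30 and 60 minutes.
3. Include GFP-Snc1 as a positive control, and confirm that FM4-64 uptake is blocked.

A rim seen only in blue is probably an artifact. If the green version reproducibly responds too, check it in an end3 or sla2 mutant, since latrunculin also disrupts polarized secretion and could cause missorting. Then add cycloheximide to see whether existing protein reaches the surface, and wash out the latrunculin. A rim that returns to dots is good evidence of cycling.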